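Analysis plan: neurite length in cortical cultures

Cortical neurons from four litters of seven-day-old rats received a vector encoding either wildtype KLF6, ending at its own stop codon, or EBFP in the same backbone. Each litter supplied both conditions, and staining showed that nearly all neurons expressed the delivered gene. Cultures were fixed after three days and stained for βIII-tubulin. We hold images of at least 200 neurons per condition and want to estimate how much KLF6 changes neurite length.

We will compare KLF6 with EBFP within each litter, using culture means as the observations. An analyst blind to condition will trace βIII-tubulin under the same inclusion rules for both groups. We will apply a paired t test to the four pairs of means and report the mean difference with its 95% confidence interval. For each litter, we will also report 100 × (KLF6 mean/control mean). Individual neurons will not count as independent replicates, because they share a preparation.

Construct design can undermine this comparison when KLF6 is joined to a reporter through a 2A peptide. KLF6-2A-mCherry can lose most of its effect on growth, and a negative result with it would need repeating with untagged KLF6 and a separate reporter plasmid. Our coding sequence ends at its own stop codon, so the neurons already make untagged KLF6 and that concern does not apply.

The analysis will therefore proceed on the existing images, with no additional constructs or correction. We will interpret the difference as the effect of KLF6 overexpression at this age.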